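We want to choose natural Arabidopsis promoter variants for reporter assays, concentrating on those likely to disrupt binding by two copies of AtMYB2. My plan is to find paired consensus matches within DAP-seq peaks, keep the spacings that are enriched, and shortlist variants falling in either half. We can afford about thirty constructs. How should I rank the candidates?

Pairing consensus matches is the usual start, but it drops good candidates before ranking begins. At outward-facing AtMYB2 sites with 0–1 bp gaps, one half prefers different bases in vitro, and that half contributes to reporter activity in protoplasts overexpressing the protein. Learn whole-dimer matrices from SELEX with neither half constrained. Scan real and shuffled peaks, starting at p = 0.00001, and check that changing the altered half cuts matches severalfold. Keep consensus pairs for 7–10 bp gaps. Fill your thirty slots with variants that break those pairs or most reduce a tight site's matrix score.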